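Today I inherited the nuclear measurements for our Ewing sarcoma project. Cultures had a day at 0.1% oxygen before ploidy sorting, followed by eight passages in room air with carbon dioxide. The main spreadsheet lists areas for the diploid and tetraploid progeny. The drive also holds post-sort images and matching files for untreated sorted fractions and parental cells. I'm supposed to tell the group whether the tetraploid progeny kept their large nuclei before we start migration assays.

A rushed answer could say that the tetraploids reverted, simply because the two exposed fractions overlap at passage eight. I'd get that same overlap if the diploids' nuclei had grown. That can happen several passages after severe hypoxia, even when they looked normal at sorting.

So I need the untreated files first. I'll take the unexposed diploid median at each passage, check that it stays steady, and calculate log2(area / that median) for every fraction and the parental cells. Using shared bins, I'll compare the distributions, median ratios, and proportions above the reference's 95th percentile.

The post-sort images will tell me who moved. If the exposed diploids climb from zero while the tetraploids stay high, the tetraploids kept their size and their siblings caught up.

I shouldn't assume that outcome, since support for it is limited to one line. I'll check sort purity for stray tetraploids and ask for an independent repeat. Every fraction also needs fresh imaging and DNA cytometry at the passage we use for migration.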